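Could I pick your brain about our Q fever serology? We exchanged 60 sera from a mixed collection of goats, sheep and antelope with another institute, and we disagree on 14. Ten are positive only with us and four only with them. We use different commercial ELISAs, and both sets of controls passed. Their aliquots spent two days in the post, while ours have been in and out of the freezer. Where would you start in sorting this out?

Start by plotting your numerical results against theirs for all 60, marking species and both cut-offs. My best bet is the kits, since Q fever ELISAs differ in antigen strain, phase, conjugate and threshold. A ten to four split is too small to show that yours really calls more positives.

If the 14 sit near the cut-offs, it's mostly a threshold problem, and a shared inconclusive zone will help. If they cluster in antelope, suspect conjugate binding and ask both manufacturers what they have validated. Strong disagreements in sheep and goats suggest antigen differences or a mix-up, so check IDs and calculations.

Storage comes last, because IgG usually tolerates two days in the post and several thaws. Do look for cloudy or leaking tubes, and mix thawed sera well, as they stratify on freezing.

Then have both labs run both kits in duplicate on fresh, blinded splits of the 14, plus five agreed positives and five agreed negatives. That takes one plate per kit per lab. Disagreement that follows the kit is assay design, while disagreement that follows the lab points to washing, incubation or dilution. If it disappears, suspect the original aliquots or run variation.

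Send unresolved sera to a reference lab for phase I and II immunofluorescence, as complement fixation is too insensitive to referee. Meanwhile, call them inconclusive and interpret at herd level. If shedding is the concern, use PCR on vaginal swabs or placentas at parturition.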